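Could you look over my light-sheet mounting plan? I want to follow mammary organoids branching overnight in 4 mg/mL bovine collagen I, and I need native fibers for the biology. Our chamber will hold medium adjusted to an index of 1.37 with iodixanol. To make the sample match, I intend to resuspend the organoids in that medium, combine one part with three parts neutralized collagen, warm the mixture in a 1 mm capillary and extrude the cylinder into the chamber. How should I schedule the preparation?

Change the resuspension medium first, or you will probably extrude a liquid. Your chamber medium contains about 22% iodixanol, so a fourfold dilution leaves 5.5%. Even 3% can stop collagen from assembling into fibrils at 37°C. The inhibition lifts when iodixanol is removed, but your chamber would only supply more. The cylinder has to set before it meets that medium.

1. Suspend the organoids in ordinary medium. Neutralize the collagen on ice at 1x salt, combine them and fill the capillary.
2. Hold it at 37°C for 30–60 minutes. Check that the collagen is turbid and that a spare portion stays put when tilted.
3. Prepare isotonic iodixanol medium using index ≈ 1.335 + 0.0016 × percent w/v, and verify it on a refractometer.
4. Extrude the set cylinder into this medium so that its sides are exposed. Replace the bath two or three times, because water from the gel dilutes it.
5. Budget about an hour for equilibration. The time is roughly thickness squared divided by diffusivity, so doubling the diameter would quadruple it.
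6. Fine-tune the concentration by sharpness deep in an organoid, and keep iodixanol in the chamber all night.

Rehearse this before committing organoids. The route is inferred from the inhibition, and what iodixanol does to finished fibrils has not been measured. Make three cell-free samples, leaving one untreated, soaking one after setting and premixing one. Judge them by tilting or rheometry, since index matching makes even a sound gel less cloudy. If only the premix fails, iodixanol is the likely reason. Make sure a soaked cylinder survives overnight, then check organoid viability and outgrowth.

If you ever need iodixanol present during casting, use covalent curing, such as norbornene-modified collagen with thiolated gelatin, LAP photoinitiator and 405 nm light. You could not assume that product was fibrillar, so setting first suits your question better.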